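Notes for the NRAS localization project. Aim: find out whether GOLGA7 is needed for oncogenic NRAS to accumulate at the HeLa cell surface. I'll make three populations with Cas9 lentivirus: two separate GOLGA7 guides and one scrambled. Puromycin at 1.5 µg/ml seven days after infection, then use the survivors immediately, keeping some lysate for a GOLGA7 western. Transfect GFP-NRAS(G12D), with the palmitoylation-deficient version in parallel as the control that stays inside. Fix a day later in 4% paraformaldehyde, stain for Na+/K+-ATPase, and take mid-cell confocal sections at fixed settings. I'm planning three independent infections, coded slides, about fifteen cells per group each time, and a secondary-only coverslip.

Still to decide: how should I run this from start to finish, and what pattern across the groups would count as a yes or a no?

Let's start with the signal. GFP reports where NRAS sits, and Na+/K+-ATPase marks the edge independently. Brightness also follows expression, so we measure rim GFP relative to whole-cell GFP in comparably bright, unsaturated cells.

Could off-target cutting move NRAS? Two unrelated guides would each have to damage something else with the same effect across much of a pool, which is very unlikely. Could unedited survivors hide an effect? A minority would only dilute it, and our western will reveal poor depletion.

So we run it as planned. We infect, select from day seven until uninfected cells die, keep lysate, and transfect both constructs into all three populations. A day later we fix, permeabilize as the antibody requires, stain and image, then compare averages across the three infections.

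We call it yes if scrambled cells show a clear GFP rim and both guides reduce it, with more internal, probably perinuclear, signal. The palmitoylation-deficient version should stay inside throughout, and the ATPase outline should persist. We call it no if both pools keep a normal rim despite strong GOLGA7 loss. Poor depletion, disagreeing guides or no rim in scrambled cells would be inconclusive. An effect with both guides is likelier, since GOLGA7 partners the RAS palmitoyltransferase ZDHHC9.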